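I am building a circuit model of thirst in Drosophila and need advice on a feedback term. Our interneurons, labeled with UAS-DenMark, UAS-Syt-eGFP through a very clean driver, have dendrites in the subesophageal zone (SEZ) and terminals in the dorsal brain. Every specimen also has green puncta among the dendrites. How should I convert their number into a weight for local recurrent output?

Your feedback term rests on SEZ puncta from the DenMark, Syt-eGFP stock, which can stain that region aberrantly regardless of the driver. Consistent specimens would simply repeat the error. Leave the term out for now, treating local output as unproven.

The evidence for this artifact is slim, so test your stock by crossing it to flies without Gal4 and staining and imaging the offspring alongside yours with identical settings. Consider a feedback term only for puncta that follow your cells' membrane-labeled branches in single sections and clearly exceed those controls.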